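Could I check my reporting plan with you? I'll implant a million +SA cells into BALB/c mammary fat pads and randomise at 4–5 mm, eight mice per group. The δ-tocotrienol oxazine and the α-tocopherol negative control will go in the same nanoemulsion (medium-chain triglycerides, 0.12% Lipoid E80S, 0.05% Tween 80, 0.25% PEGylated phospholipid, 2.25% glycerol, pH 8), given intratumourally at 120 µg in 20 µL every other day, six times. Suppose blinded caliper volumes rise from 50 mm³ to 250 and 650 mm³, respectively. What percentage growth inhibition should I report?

Let's write down what each group gained. Both start at 50 mm³, so the oxazine tumours add 200 mm³ and the controls add 600 mm³. Before we take that ratio, we should ask whether the control is a fair baseline.

We are putting 20 µL into a 50 mm³ tumour and injecting six times, so pressure, needle damage and inflammation could alter growth. However, both groups receive the same needle, volume, emulsion and schedule, so those effects are built into both sides of our comparison. The carrier is mild, with little surfactant and roughly isotonic glycerol. Retained fluid could inflate the caliper readings, but the entire course is only 120 µL against a 400 mm³ difference, and most of it is water that will be absorbed.

Could α-tocopherol itself shift the baseline? To create the whole difference, it would have to triple the volume gained, which is implausible for a compound expected to be largely inactive here. The controls also grow thirteenfold, so they are hardly being crippled by the injections. A small effect remains possible, and naming the comparator covers that.

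We can therefore report about 67% tumour growth inhibition relative to the α-tocopherol nanoemulsion control, calculated as 100 × (1 − 200/600). We should state that this uses change from baseline and give the measurement day, because using final volumes alone gives 62%, from 100 × (1 − 250/650). The treated tumours still grew fivefold, so we describe this as slowed growth.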